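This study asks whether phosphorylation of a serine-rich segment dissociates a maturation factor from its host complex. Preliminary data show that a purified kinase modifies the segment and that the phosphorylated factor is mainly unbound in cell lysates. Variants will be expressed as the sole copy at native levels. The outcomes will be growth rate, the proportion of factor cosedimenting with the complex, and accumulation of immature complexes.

Test partial alanine mutants, including the kinase-consensus subset and overlapping pairs within it, concurrently with the complete alanine mutant. Defects need not increase with substitution count, because additional changes may weaken association and permit release without phosphorylation. Each variant will therefore be compared separately with wild type, and the most strongly retained will be followed up. An unaffected complete mutant will not be taken to show that phosphorylation is dispensable. Because evidence for such masking is limited, any defect confined to partial mutants will prompt salt extraction to compare binding strength.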